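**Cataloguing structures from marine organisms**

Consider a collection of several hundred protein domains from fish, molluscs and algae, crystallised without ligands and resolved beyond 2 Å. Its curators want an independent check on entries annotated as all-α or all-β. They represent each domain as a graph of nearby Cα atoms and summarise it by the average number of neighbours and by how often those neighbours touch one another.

The definition of "nearby" largely decides whether this check works. Conventional thresholds of 7–8.5 Å make the classes look alike. Near 5.5 Å they draw apart, probably because helices retain triangles of contacts that sheets mostly lack. At 5.0 Å, too few contacts survive.

Therefore, construct graphs throughout 5.0–8.5 Å, spacing thresholds closely under 6 Å and preserving links along the chain. Mean degree is twice the edge count divided by the residue count. Mean clustering is the fraction of each residue's neighbour pairs that are linked, averaged over residues. Fit a logistic regression on both at each threshold, select one using training domains, and evaluate on separate families before flagging annotations.

Complete atomic coordinates allow a less delicate alternative. Join only successive residues, hydrogen-bond donors and acceptors within 3.8 Å, hydrophobic side-chain carbons within 5.0 Å, oppositely charged side-chain nitrogens and oxygens within 6.0 Å, and disulfide sulfurs within 2.2 Å. Separation then persists over hydrogen-bond limits of about 3.4–5.0 Å. Neither construction resolves mixed helix-and-sheet classes.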